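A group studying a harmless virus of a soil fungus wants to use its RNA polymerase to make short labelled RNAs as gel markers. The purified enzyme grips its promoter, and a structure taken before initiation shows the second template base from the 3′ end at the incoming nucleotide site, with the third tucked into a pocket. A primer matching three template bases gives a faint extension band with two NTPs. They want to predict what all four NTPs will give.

In a rigidly held template, the protein decides which bases can pair. Here base 2 occupies +1, the incoming nucleotide site, and base 3 is unavailable. A three-match primer therefore seats poorly. It may extend weakly while the NTP complementary to base 2 is absent, but that NTP probably outcompetes it once supplied. Unless the enzyme also initiates unprimed, the lane can go blank. It follows that the primer should end opposite +1, giving two matches despite weaker pairing. Competition is only inferred, so compare both overlaps with and without that NTP, then with all four.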